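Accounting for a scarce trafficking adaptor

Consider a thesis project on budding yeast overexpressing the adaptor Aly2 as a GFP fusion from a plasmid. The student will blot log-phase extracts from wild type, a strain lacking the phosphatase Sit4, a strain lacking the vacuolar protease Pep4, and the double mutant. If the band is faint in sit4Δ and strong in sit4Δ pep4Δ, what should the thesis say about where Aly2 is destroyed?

Those bands would show that Pep4 affects abundance, but an extract cannot reveal where the protein was. In Sit4-deficient yeast, removing PEP4 strongly raises overexpressed Aly2-GFP, and the extra protein is cytoplasmic. No GFP accumulates in the vacuole, whether Pep4 is present or absent. With Sit4 intact, the deletion has little or no effect on its level.

The essential step is therefore microscopy of all four strains. Stain vacuoles with 15 μM CMAC dye and examine cells individually, since blots average away recovery confined to a subpopulation. Then follow the appropriate branch.

1. If GFP accumulates in vacuoles, confirm breakdown there. GFP resists vacuolar proteases, so first try blotting for free GFP near 27 kDa, alongside a tagged, endocytosed transporter as a positive control. If this route explains the loss, free GFP / (free GFP + full-length fusion) should increase in sit4Δ and decrease without Pep4.

2. If the recovered signal is cytoplasmic, as expected here, measure mRNA and follow protein decay in 0.1 mg/mL cycloheximide, which blocks translation, before claiming stabilization. Aly2 decay slows in the double mutant but continues. Aly2 also gains a faster-migrating band there. Incubate 15 μL of lysate with 40 units of calf intestinal phosphatase for 1 hour at 37 °C, beside a mock reaction. A shift that vanishes only with enzyme reflects phosphorylation.

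3. If neither vacuolar signal nor recovery appears, test other routes, such as the proteasome.

A student may ask, "But does anyone know why losing a vacuolar enzyme helps a protein outside the vacuole?" The mechanism is unsettled. The effect is probably indirect, perhaps through altered nutrient signaling that reduces destabilizing phosphorylation, although undetected vacuolar degradation remains possible. The wording of the thesis need not wait for an answer. Given cytoplasmic recovery, write that deleting PEP4 raises Aly2-GFP abundance, and leave the degradation site unresolved.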